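A plant biologist would naturally assume that normal roots mean sufficient auxin. Yet seedlings mildly short of this hormone can look fine on flat plates, then grow astray on upright plates switched from darkness to light. The reason is unknown.

Similarly, cells depleted of the export protein SEC23A deliver light cargo loads almost on time, probably because a relative compensates, but deliver heavy loads slowly. Both shortages escape notice until the conditions become testing.

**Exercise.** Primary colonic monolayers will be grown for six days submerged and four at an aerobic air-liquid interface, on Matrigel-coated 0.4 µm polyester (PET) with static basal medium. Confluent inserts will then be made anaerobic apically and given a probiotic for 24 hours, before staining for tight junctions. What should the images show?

**Solution.** Aerobic confluence matches the flat plate and the light load, while anoxia plus bacteria supplies the test. The hidden shortage is adequate support. Expect holes, and possibly loss of most cells, which could be misread as the probiotic attacking junctions.

Unlike those defects, this one needs correcting. Grow the cells on 8 µm PET covered by roughly 5 µm of collagen I, as the wide pores alone prevent confluence. The film may soften the surface and spread nutrients, but that is unproven. Anchor it with plasma, aminosilane and glutaraldehyde, dry the neutralised 1 mg/mL gel at 40 °C for at least five hours, rinse, and coat with Matrigel before seeding.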